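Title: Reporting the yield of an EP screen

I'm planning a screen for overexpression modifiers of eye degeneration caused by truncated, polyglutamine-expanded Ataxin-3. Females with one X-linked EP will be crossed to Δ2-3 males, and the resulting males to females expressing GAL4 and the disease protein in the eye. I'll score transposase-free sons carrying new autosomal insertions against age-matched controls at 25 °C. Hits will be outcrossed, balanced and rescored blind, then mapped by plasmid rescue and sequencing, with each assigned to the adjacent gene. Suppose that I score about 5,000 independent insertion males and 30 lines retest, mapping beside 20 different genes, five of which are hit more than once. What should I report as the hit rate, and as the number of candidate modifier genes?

The denominator is the number of independent insertions scored. Sons inherit their father's Y chromosome, so the original X-linked EP is excluded, and selecting against transposase stabilises the new insertions. Since the 5,000 males are stated to be independent, no correction for sibling clusters is needed.

Mobilisation could leave a second insertion or an unmarked lesion that causes the phenotype. If roughly 5 to 10% of lines carried a second element, that would mean about two or three of the 30, perhaps somewhat more after selection, and the mapped element would still be causal in some. An unmarked lesion would have to modify the eye dominantly and remain with the EP through outcrossing, which is much less likely than an effect of an element built to drive neighbouring genes. Independent hits at five loci further argue against incidental mutations there. A few assignments might change, but most lines would have to be affected to overturn the overall yield.

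Saturation is a separate limit. There are roughly 11,000 to 12,000 autosomal protein-coding genes, only about half of promoter insertions face the useful way, and P elements favour hotspots. The 5,000 insertions therefore probably test no more than a couple of thousand genes. Fifteen genes were hit once, while the other five account for 15 lines. With half the hits being singletons, further screening should still find new genes, so the count cannot be treated as a genome-wide total.

The report should give a confirmed hit rate of 30 in about 5,000, or 0.6% (roughly one per 170 insertions), and 20 candidate modifier genes, five recovered more than once. Adjacency justifies the word candidate, while confirming each gene requires checking EP orientation and reproducing the effect with an independent UAS transgene.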